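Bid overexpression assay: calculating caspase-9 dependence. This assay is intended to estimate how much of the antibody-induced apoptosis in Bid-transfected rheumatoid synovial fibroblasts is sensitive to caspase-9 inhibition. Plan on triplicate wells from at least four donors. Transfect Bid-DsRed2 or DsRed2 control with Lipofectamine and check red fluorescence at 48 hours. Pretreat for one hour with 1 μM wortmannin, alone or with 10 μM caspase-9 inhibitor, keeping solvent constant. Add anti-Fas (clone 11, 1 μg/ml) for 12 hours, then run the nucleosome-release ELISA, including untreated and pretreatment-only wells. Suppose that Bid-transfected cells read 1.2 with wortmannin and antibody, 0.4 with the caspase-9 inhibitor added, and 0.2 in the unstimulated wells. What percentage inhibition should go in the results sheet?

Your calculation needs the background removed, and it needs the signal and the inhibitor to hold up over the assay. The induced signal is 1.2 minus 0.2, or 1.0, and with the inhibitor it is 0.4 minus 0.2, or 0.2.

One concern is that the antibody might activate caspase-8 less efficiently than membrane-bound Fas ligand, making the cells lean more heavily on Bid and the mitochondria. Clone 11 is a multivalent IgM, and 1 μg/ml is roughly 1 nM, or several hundred billion molecules per millilitre. Tens of thousands of cells with roughly ten thousand to a hundred thousand receptors each are unlikely to deplete that. Natural ligand could still signal differently, but you are measuring antibody-induced apoptosis, so even a large difference would leave your number intact.

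The drugs also have to last about 13 hours. Wortmannin decays in medium over roughly tens of minutes, but it binds PI3K covalently within minutes, and any later recovery applies to both arms. The usual peptide caspase-9 inhibitors are also irreversible, and 10 μM greatly exceeds the amount of enzyme present. They are imperfectly selective, so the result should be labelled as inhibitor sensitivity, which matches your aim.

Finally, ELISA saturation could compress the top reading and understate inhibition. An absorbance of 1.2 is normally within the working range, and even a true value of 1.5 would only move the answer to about 85%. Your pretreatment-only wells will show whether either drug shifts the baseline, and nothing in the numbers given suggests that they do.

Enter 80% inhibition of antibody-induced apoptosis, calculated as 100 × (1.2 − 0.4)/(1.2 − 0.2), for Bid-transfected, wortmannin-treated cultures. Calculate it for each donor using the matching unstimulated wells. The uncorrected figure of 67% would wrongly count background as part of the antibody response.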